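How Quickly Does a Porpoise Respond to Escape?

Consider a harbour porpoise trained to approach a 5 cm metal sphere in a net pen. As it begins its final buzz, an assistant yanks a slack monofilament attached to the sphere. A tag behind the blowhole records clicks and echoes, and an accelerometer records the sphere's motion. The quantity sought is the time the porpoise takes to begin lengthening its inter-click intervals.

Time the stimulus from what the porpoise receives. Display successive echo envelopes side by side to form an echogram. A brisk pull makes the sphere's range fall and then rise in a V, whose apex defines time zero. Discard gradual or hidden turns.

Acceleration onset is misleading because the monofilament must first tighten and turn the sphere, and neither event appreciably affects the echo. The resulting lead, which varies by rig, can be around 100 ms and can double the apparent latency. Reserve the accelerometer for quantifying how forcefully the target was pulled.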